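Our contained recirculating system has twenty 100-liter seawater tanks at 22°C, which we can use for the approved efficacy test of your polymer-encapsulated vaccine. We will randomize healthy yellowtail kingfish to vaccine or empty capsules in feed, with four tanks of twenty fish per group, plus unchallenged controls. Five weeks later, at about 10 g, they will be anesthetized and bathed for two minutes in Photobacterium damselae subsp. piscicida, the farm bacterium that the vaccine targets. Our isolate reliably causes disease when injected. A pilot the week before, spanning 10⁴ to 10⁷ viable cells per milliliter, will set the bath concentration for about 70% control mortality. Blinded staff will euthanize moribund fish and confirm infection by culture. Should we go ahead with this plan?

Your isolate's record comes from injection, which carries bacteria past the mucus, skin and gills. A bath requires it to cross those barriers unaided. Immersion works with this bacterium in Japanese yellowtail, but success depends on strain and host, so virulence by needle does not establish that your isolate will infect intact kingfish.

The exposure is also brief. A 10 g fish pumping roughly five milliliters a minute passes only about ten milliliters over its gills, and anesthesia reduces that. Plenty of cells would still go by at your highest concentration, but if they attach or invade poorly, the whole range could fall far short of 70% mortality. Your pilot would reveal this, but too late. Disease after immersion can take one to two weeks to run its course, so after seven days you might be unable to distinguish a slow challenge from a failed one, with your vaccinated fish already due.

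That matters more than group size. Eighty fish per group should readily distinguish 70% mortality from 35%, even with moderate tank variation. If only 10% of controls succumb, the same protection means eight deaths against four, which chance could easily produce. Temperature is not a concern, since 22°C suits this disease. Recirculation could carry shed bacteria between tanks, but your unchallenged controls and cultures should reveal any meaningful spread.

I would change the schedule before going ahead. The bath may work, but I think failure is plausible enough that you should not stake the trial on it. Complete the pilot before vaccinating, using 10 g fish from the same source and the full observation period. Include an injected group, with approval to use that route as your fallback. If the bath gives adequate mortality, run the trial as written. If only injected fish become ill, challenge by injection, recognizing that it bypasses mucosal defenses and could understate the protection from an oral vaccine.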